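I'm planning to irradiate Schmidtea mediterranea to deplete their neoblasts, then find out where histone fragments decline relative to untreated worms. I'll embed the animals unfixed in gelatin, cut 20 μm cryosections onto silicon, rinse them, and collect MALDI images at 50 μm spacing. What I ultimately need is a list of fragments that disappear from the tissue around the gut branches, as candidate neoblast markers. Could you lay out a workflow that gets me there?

A hasty list could count damaged tissue as lost neoblast signal. Rinsed, unfixed planarian sections crack under nitrogen or in a desiccator, and the gaps might distort your maps, though that is unproven at 50 μm. Supercritical CO₂ drying minimizes cracking, as judged by eye only.

Treat both groups identically:

1. Rinse in ice-cold 150 mM ammonium acetate for 10 s, then immediately in 100% isopropanol for 30 s.
2. Submerge in 10 ml of 100% isopropanol in the dryer chamber.
3. Admit bone-dry liquid CO₂ slowly for 90 s and normally for 30 s, then purge for 4 min.
4. Hold above 1200 psi and 31 °C for 4 min, bleed slowly to 550 psi, vent, and apply matrix.

If you would need to buy a dryer, first try conventional drying on adjacent sections, with and without a longer isopropanol soak. Buy only if both crack and a borrowed dryer helps without harming signal or localization.

Peptide loss during preparation is unknown, so faintness alone doesn't prove scarcity. Photograph every section, and shortlist fragments that decline consistently across animals within intact tissue.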